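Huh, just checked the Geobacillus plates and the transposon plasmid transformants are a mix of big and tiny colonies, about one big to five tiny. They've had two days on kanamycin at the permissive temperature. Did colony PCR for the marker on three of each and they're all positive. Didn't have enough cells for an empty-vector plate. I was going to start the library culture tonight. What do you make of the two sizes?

My guess is that the big ones are proper transformants and the tiny ones are background surviving marginal selection. Kanamycin is fairly heat stable, but two days of warm incubation can let stragglers through. Your PCR doesn't exclude that, because leftover transformation DNA on the plate can give positives.

The possibilities, likeliest first:

1. The tiny colonies have no plasmid. They'll fail when restreaked on fresh kanamycin, and you can ignore them.
2. Both are real, but the plasmid is a burden, perhaps through leaky transposase. The tiny ones would then carry the intact construct, while the big ones have deleted part of it or already transposed and lost the backbone. Both sizes will regrow, but the big ones may fail a transposase PCR or give the wrong digest. In that case, use the tiny ones, provided they keep growing on subculture.
3. Both are fine, and the tiny ones established late or are near the replicon's temperature limit. Sizes should even out on restreaking, especially a few degrees cooler, and either will do.

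The second possibility is the costly one, since a clone with an early insertion or no transposase can give you a resistant culture with almost no diversity.

Tonight, restreak four to six of each size on fresh, prewarmed kanamycin plates, with the untransformed parent alongside. That needs no competent cells and tells you whether selection is working. Start separate small selective cultures from the same colonies at the permissive temperature.

Tomorrow, test whatever grew by PCR for the transposase and across a transposon-backbone junction, with plasmid and parent controls, and digest a miniprep if you can. Freeze stocks and take two or three intact clones forward separately, so one early jump can't dominate everything. This costs you a day at most. If none is intact, check the plasmid prep and retransform, keeping the transposase repressed if your construct allows it. If intact clones keep dying out while an empty-vector control thrives, and your enzyme is hyperactive Himar1 C9, the less active E137K version under tighter control may help by reducing premature jumps.

Bag the plates too, as drying at these temperatures can itself make colonies small.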